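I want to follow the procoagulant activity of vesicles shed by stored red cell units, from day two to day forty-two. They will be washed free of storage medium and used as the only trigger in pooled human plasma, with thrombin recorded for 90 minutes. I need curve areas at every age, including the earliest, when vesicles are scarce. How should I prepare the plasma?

Carryover of acidic storage medium is the obvious concern, but your washing deals with that.

I would look instead at how little stimulus the early samples provide. An amplifying reaction with a built-in inhibitor responds slowly and inconsistently to small inputs, so the bottom of the range becomes unmeasurable. Plasma's tissue factor pathway inhibitor (TFPI) could thus leave your early curves unfinished, costing you the baseline. It also inhibits factor Xa and early prothrombinase, so vesicles lacking tissue factor may still be affected.

Vesicles from fresh healthy blood need TFPI blocked, even with corn trypsin inhibitor and phospholipid left out. I suspect yours will too. Omit both additives, and draw the pool into low-contact-activation citrate tubes to keep background down. Incubate it with inhibitory anti-TFPI antibodies, initially 100 µg/mL, for 15 minutes at 37°C. Then compare day-two vesicles in treated and untreated plasma. Look for duplicates that agree and return to baseline, beside treated blanks that remain flat.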